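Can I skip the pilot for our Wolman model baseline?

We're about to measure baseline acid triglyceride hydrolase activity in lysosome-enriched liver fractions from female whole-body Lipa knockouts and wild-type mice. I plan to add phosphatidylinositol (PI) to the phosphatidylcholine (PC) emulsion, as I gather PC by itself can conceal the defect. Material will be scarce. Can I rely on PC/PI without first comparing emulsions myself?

Yes. Your animals, fraction and substrate are just those for which PI is known to work. PC by itself lets these knockouts reach nearly wild-type rates, whereas the negatively charged PI favours lysosomal acid lipase (LAL) over a separate acid lipase activity and brings out the loss.

Dry down enough lipid for 300 µM triolein, 10 µCi/ml tritiated triolein and 45 µM combined PC and PI, in a molar ratio of 3:1. You can leave out bis(monoacylglycero)phosphate, or add it at 17 µM. Disperse by sonication in 100 mM sodium acetate at pH 4.5, then bring fatty-acid-free albumin to 5%. Each tube takes 100 µl of this and 100 µl of sample holding 50 µg protein. After 60 minutes at 37 °C, extract the liberated fatty acid for counting.

Save a little of each fraction for a lysosomal marker blot, because enrichment is poorer from knockouts. If you later study other lipases on plain PC, run Lalistat 2 alongside, as wild-type LAL remains active on it. For this baseline, go straight to PC/PI.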